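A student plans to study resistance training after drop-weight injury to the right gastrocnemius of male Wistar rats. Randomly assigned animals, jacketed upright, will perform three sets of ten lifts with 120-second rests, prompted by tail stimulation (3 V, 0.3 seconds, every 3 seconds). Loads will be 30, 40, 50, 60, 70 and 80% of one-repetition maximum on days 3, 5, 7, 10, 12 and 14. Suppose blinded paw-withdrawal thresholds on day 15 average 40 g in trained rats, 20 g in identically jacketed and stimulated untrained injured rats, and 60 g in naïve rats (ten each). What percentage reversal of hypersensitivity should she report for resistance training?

The calculation depends on what separates your trained rats from their controls, so the first thing to consider is whether the lifting is demanding enough. Thirty brief lifts per session, starting at 30% of maximum, is a modest dose, and an injured rat may favour its left leg. However, the loads are scaled to lifting capacity and reach 60 to 80% in the last three sessions, which is conventional resistance exercise. Six sessions may build little muscle, but reducing pain sensitivity does not require hypertrophy. Too small a dose would mainly be a concern if you had found no effect. Here the groups differ by 20 g, and a light load would not manufacture that difference.

The other possibility is that restraint and tail stimulation produce stress-induced analgesia, which can raise withdrawal thresholds without any exercise. To explain your result, though, it would have to be much stronger in the trained rats. Your untrained injured rats receive the same jacket and stimulation, and testing comes the day after the last session, when acute stress analgesia should largely have faded. That comparison also accounts for spontaneous healing over the fifteen days, so neither is a likely explanation for the gap.

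You can report a 50% reversal of mechanical hypersensitivity. The deficit in untrained injured rats is 60 − 20 = 40 g, and training recovers 40 − 20 = 20 g of it, giving 100 × 20/40 = 50%. Give the three group means alongside it, with a confidence interval calculated from the individual animals, and describe it as the day 15 effect of this progressive resistance programme relative to jacketed, stimulated injured controls, with naïve thresholds defining full recovery.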